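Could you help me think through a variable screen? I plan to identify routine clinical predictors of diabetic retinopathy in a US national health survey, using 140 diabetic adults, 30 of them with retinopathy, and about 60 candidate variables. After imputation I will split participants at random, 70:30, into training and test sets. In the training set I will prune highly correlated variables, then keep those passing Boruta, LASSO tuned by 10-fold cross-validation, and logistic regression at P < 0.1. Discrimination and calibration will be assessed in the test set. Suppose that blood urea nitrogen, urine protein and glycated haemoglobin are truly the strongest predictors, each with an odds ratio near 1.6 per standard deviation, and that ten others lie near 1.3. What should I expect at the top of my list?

Imagine that every step runs cleanly, the test set shows passable discrimination, and the top predictors are nevertheless wrong. The weak step would be selection. Your three filters all see the same 98 people, about 21 with retinopathy, so a chance association can pass them all. Cross-validation only tunes the penalty within that sample.

How large is chance relative to your signal? With those numbers, the standard error of a log odds ratio per standard deviation is roughly 0.25. An odds ratio of 1.6 gives an expected z of about 1.9, and 1.3 gives about 1.1, each varying by about one unit between samples. Treating the other 47 variables as independent nulls, about five will reach P < 0.1, and the best will typically have an absolute z near 2.4. The luckiest of the ten moderate predictors will reach roughly 2.6. Both outrank a typical result for your true leaders. Each leader has only about a 60% chance of passing P < 0.1 on its own, so all three pass roughly one time in five, before Boruta and LASSO remove more.

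The test set is unlikely to expose this. With about nine cases, its AUC will have a 95% interval of roughly ±0.2. It also evaluates the model's predictions, which can look respectable when weaker or correlated variables replace the best ones.

You should therefore expect a short, unstable list, probably containing one or perhaps two of blood urea nitrogen, urine protein and glycated haemoglobin, mixed with moderate predictors and quite possibly noise. First place will more likely than not go to something else, with an inflated odds ratio. I would pool more survey cycles to obtain several hundred cases, or prespecify a few predictors and fit a penalised model to all 140 people. If you keep the screen, bootstrap the whole pipeline and report selection frequencies as exploratory results.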